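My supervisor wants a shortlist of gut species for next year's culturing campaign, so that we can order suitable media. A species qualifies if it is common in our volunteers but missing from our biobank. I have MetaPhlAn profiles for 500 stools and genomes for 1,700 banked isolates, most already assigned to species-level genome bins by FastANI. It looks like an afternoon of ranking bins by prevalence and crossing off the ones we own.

Crossing off only works if both lists give an organism the same name. FastANI compares whole genomes and MetaPhlAn detects markers, and they can disagree for an entire bin even on one database release. We could spend months chasing something already in the freezer, while crossing off something we lack.

So the inventory needs translating first. I will take every unassigned genome and three to five random members of each bin, including the confident ones. That number has not been validated, so I will test more where a purchase hangs on it. From each genome I will simulate tenfold coverage at our usual read length, then run the identical MetaPhlAn version, database and options.

Where a bin's tested members all return one different label, the whole bin adopts it. Where they vary, I will profile and assign every member. Previously unassigned genomes count as holdings under any label the profiler supplies.

Only then will I subtract our holdings from the prevalence ranking, matching the printed identifiers exactly, and choose media for what remains.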